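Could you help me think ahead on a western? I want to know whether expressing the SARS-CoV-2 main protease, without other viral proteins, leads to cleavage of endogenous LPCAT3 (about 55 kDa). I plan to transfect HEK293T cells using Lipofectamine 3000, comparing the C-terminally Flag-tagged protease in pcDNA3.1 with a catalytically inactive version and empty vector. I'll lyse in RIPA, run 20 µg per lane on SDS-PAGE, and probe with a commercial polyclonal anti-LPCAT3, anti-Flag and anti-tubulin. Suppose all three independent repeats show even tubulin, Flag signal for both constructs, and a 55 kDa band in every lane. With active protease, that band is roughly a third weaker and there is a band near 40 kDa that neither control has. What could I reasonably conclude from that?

The inactive protease is your most informative control. It undergoes the same transfection and expresses nearly the same protein, so a band seen only with the active version points to catalysis. It also makes it unlikely that your antibody is simply cross-reacting with the roughly 35 kDa protease, since both constructs give Flag signal.

Reduced expression could weaken the 55 kDa band, but would not readily explain a new one at 40 kDa. Together, with even loading in three repeats, those changes fit a cleaved precursor. Partial loss is unsurprising because untransfected cells contribute intact protein. The remaining piece of roughly 15 kDa could lack the antibody's epitopes, be degraded or run off the gel.

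Identifying the enzyme that makes the cut would take purified components or a cleavage-site mutant, since a host protease could act downstream. You could reasonably conclude that expressing the main protease, without other viral proteins, leads to partial cleavage of endogenous LPCAT3 in HEK293T cells, requiring its catalytic activity and yielding a fragment near 40 kDa.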